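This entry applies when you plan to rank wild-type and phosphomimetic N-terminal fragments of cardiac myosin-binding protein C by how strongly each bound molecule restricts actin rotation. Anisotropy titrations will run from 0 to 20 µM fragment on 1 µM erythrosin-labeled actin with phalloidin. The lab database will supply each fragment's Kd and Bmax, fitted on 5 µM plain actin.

1. Cosediment every fragment with 1 µM labeled, phalloidin-treated actin, in the anisotropy buffer and at the anisotropy temperature. Database constants may not transfer. For unknown reasons, C0–C1 binds such actin at about half its predicted level, whereas C0–C2 follows its prediction over its effective range. One fragment cannot vouch for another.

2. Spin 200 µl per sample. This holds as much actin as 40 µl at 5 µM, so the pellets stay measurable.

3. Span the full 0 to 20 µM titration, because every response needs an occupancy.

4. Subtract the fragment that pellets without actin, then divide moles of pelleted fragment by moles of pelleted actin. This gives molecules bound per protomer.

5. Plot the anisotropy change against that ratio. An occupancy overestimated twofold would make a variant look half as effective as it is.

6. Overlay the database prediction on the measured binding, since any gap shows which earlier values need recalculating.

Rank the fragments by measured occupancy and response, and keep database constants only for the fragments and ranges where the curves agree.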